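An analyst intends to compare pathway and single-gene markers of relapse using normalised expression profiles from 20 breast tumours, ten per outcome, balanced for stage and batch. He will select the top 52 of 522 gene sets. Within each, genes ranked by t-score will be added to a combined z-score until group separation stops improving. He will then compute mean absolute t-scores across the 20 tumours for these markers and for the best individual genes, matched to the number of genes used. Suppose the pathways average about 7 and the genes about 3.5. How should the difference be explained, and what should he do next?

What does this t-score respond to? It measures separation between these particular ten and ten tumours, whether that comes from relapse biology or from chance. Here the same labels choose the gene sets, rank their members, decide when to stop adding genes and score the result. Balancing stage and batch does nothing about that reuse.

So I'll imagine that no gene has any relation to relapse. With 18 degrees of freedom, about 2% of genes will still exceed an absolute t of roughly 2.5. Among ten or twenty thousand genes, the best few hundred would then average around 3, already close to the single-gene figure.

Next I build the pathway markers from the same noise. A sizeable set will contain several genes with t-scores near 2 in the same direction. Combining them preserves their selected group difference while averaging down their scatter, so the score grows roughly with the square root of their number if they are independent. Six to ten such genes give roughly 5 to 6, and retaining only helpful additions in the best tenth of the sets pushes that higher. Correlation between genes reduces the gain, but 7 is within reach. Matching the number of genes doesn't fix this, because the individual genes are scored separately and never get to be combined and optimised.

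I would therefore explain 7 versus 3.5 as most likely a product of selection and aggregation on the same patients. Real pathway signal may exist, but these figures don't demonstrate it. He should permute the outcome labels, respecting stage and batch, and rerun the entire procedure to see how large a gap arises by chance. He should then freeze the markers and compare them in an independent cohort, including an equally optimised combination of genes chosen without pathways. Cross-validation with all selection repeated inside each fold is a noisy interim substitute. I expect both scores to fall and much or all of the pathway advantage to disappear.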